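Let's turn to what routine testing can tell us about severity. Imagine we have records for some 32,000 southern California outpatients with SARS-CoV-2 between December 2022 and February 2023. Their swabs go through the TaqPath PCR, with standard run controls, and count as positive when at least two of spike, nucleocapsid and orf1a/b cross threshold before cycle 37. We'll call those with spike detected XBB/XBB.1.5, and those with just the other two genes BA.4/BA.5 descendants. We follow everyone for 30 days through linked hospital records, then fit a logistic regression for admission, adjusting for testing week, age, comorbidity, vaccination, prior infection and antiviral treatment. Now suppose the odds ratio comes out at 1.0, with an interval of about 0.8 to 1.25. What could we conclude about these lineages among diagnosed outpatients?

I first want to check that spike detection separates the right viruses. BA.4/BA.5 descendants, including BQ.1, generally carry the 69–70 deletion that defeats this spike assay, whereas XBB doesn't. BA.2.75 descendants also give a spike signal, but they made up roughly 5% of cases against XBB's few tens of percent over that winter. If they contributed a fifth of my spike-positive group and resembled the comparator, a true odds ratio of 1.5 would shrink only to about 1.4.

Could spike simply run out first in weak samples? Near cycle 37 there are few templates, so some XBB swabs will be mislabelled. Most outpatient positives cross roughly between cycles 18 and 30, though, with a hundred times more template or better. The vulnerable minority should cause only modest dilution.

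Then I wonder whether there are enough admissions, especially once adjustment for week restricts comparisons to contemporaries. The interval implies a standard error of about 0.11 on the log scale, requiring roughly 300 to 500 admissions, or 1–1.5% of the cohort. That is plausible for all-cause admission and ample for these covariates. The lineages overlapped for many weeks, and 30 days comfortably covers deterioration, which usually takes one or two weeks.

I would conclude that diagnosed outpatients with XBB/XBB.1.5 had similar adjusted odds of 30-day admission to those with BA.4/BA.5 descendants. Because admission is rare, the data are compatible with about 20% lower to 25% higher risk, and argue against a large severity difference in this population.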